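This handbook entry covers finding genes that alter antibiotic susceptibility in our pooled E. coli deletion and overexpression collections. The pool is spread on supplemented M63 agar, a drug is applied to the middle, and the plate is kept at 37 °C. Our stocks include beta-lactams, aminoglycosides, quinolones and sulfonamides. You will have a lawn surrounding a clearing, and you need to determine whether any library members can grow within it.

1. Check the drug class before scheduling. Allow seven days for sulfonamides, because their resistant mutants can grow very slowly inside the clearing. Other familiar classes need 48 hours.
2. Log an empty sulfonamide zone before then as inconclusive. A mature lawn reflects only growth in little drug.
3. Incubate parent-only plates equally long, because background colonies also accumulate.
4. With unfamiliar drugs or media, watch for at least a week and score when the library's excess over controls plateaus, since these timings may not transfer.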